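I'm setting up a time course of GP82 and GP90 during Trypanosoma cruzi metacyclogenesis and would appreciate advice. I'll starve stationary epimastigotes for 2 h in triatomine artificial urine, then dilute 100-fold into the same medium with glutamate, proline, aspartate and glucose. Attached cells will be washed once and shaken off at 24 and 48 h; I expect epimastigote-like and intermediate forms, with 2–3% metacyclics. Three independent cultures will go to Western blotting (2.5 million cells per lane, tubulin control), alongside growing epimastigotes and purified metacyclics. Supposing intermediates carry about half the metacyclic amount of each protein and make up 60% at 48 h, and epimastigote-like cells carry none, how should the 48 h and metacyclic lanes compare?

Let's follow the protein from the flask to the band. At 48 h we discard the medium and wash once, which removes most free-swimming metacyclics along with any GP82 and GP90 already shed. Shaking may leave some firmly attached cells behind, but provided our 60% describes the cells we actually recover, that affects yield without changing the calculation.

Now we load 2.5 million cells. Of these, 1.5 million are intermediates carrying half the metacyclic amount, giving 750,000 metacyclic equivalents. The 2–3% mature metacyclics add 50,000–75,000, and the epimastigote-like cells add nothing. We get 800,000–825,000 equivalents against 2.5 million in the purified lane.

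Could those mature cells be supplying the signal we attribute to intermediates? They contribute only about 6–9% of it. To explain the whole band they would have to make up about a third of the sample, more than ten times our estimate, which a stained smear would readily reveal.

Next comes lysis. Both proteins are GPI-anchored, and intermediates may hold some in internal compartments, so we could lose part in a discarded pellet after mild detergent extraction. Lysing whole cells directly in hot SDS sample buffer recovers both surface and internal protein and limits proteolysis. At detection, we need the metacyclic band to remain unsaturated, or the lanes will look too similar. Tubulin is a useful loading check, although its amount per cell may vary with stage, so we should anchor the comparison to cell number.

On your assumptions, the 48 h lane should show clear GP82 and GP90 bands at about one third of the metacyclic intensity, with over 90% of that signal coming from intermediates. Growing epimastigotes should be essentially blank. We can check this neatly with metacyclic lysate loaded at 3%, 33% and 100%: the 48 h bands should resemble the middle lane and far exceed the lowest.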